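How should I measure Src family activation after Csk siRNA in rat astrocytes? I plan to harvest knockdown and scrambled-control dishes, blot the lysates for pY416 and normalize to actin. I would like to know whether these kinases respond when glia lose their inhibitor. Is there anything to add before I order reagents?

Add sulfo-NHS-biotin and streptavidin beads to your order. In embryonic mouse cortical neurons, Csk knockdown hardly moves whole-lysate pY416, yet it increases the share recovered with surface proteins. Astrocytes may or may not behave that way, so find out with replicate knockdown and scrambled pairs.

Label intact cells with 0.5 mg/mL sulfo-NHS-biotin in PBS for 30 minutes at 4°C, and quench twice with 50 mM glycine in PBS. Lyse in 1% Triton X-100 buffer with protease and phosphatase inhibitors. Omit SDS, since the kinases must stay attached to the labeled proteins. Save some cleared lysate as input and capture the rest on the beads. Blot both for pY416 on one membrane, keeping labeling, capture and loaded proportions equal. Report each signal and the pull-down-to-input ratio.

Confirm that Csk falls and that the pull-down signal exceeds a no-biotin control. If neither fraction rises, report no detectable change, which leaves open local changes in kinase that does not co-purify. If both rise similarly, use plain lysates. If the pull-down rises while input barely moves, measure both throughout your project.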